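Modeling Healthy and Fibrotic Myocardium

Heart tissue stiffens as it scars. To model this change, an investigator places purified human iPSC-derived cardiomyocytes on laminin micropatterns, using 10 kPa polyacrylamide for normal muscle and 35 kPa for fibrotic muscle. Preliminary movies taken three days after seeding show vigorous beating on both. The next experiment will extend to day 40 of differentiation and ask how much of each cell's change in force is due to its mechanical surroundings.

The answer depends partly on the medium. Cardiomyocytes given glucose again after purification look better at day 20, being somewhat bigger and stronger. They later lose strength and die sooner than cells left in lactate, and stiff substrates worsen the decline. An apparent effect of fibrosis may thus be partly an effect of feeding.

The default is therefore to omit glucose recovery. From about day 12 onward, culture in glucose-free RPMI 1640 with 4 mM sodium DL-lactate, glutamine and insulin-containing B27. Seed the gels near day 17 in this same formulation, with a 24-hour supplement of 5 µM Y-27632 and 5% KnockOut Serum Replacement. Feed at two-day intervals.

Revisit marked cells on days 20, 30 and 40, checking that they follow 1 Hz pacing. Normalize each to its first recording and present geometric means with the fraction remaining. Start with a threefold excess on soft gels and a larger one on stiff gels.

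Because outcomes vary among laboratories, test both media over this whole period at each stiffness before assigning a cause.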